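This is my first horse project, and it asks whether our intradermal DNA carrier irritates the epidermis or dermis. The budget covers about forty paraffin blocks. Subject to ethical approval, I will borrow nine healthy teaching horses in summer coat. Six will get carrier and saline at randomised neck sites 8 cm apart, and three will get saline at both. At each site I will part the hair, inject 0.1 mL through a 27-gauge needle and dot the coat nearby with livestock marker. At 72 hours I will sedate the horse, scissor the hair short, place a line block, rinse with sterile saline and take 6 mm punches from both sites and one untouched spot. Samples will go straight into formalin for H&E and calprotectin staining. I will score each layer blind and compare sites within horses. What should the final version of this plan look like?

Nine horses with three punches each gives me 27 blocks, leaving about thirteen spare. The main question is whether anything besides the carrier could inflame the skin, particularly as calprotectin appears in stressed keratinocytes as well as in neutrophils and recently recruited monocytes.

Clippers and antiseptic scrubs could do that, but I am only parting the hair at injection, and the scissoring and saline rinse come minutes before biopsy, too late to plausibly produce an infiltrate or new protein. The needle and bleb will cause some injury of their own, which the saline site reproduces and the untouched spot reveals. Livestock marker contains pigments and a wax or solvent base that might irritate, but it sits on the hair beside both injection sites, so it is unlikely to create a difference between them.

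The sedative can change skin blood flow and cause sweating, although it reaches all three sites equally. Local anaesthetic could mimic dermal oedema if injected into the sample, which the line block avoids. Spread of 0.1 mL across 8 cm seems improbable, and the saline-only horses give me a rough check on that and on ordinary variation between sites. Flies, sun and rubbing may add noise, but randomisation keeps them from systematically favouring either treatment.

What remains is a limit on the claim. Six treated horses should reveal a marked, consistent reaction but could miss a mild or occasional one, and a 72-hour sample says little about a flare that resolved on the first day.

I will submit the plan for ethical approval as it stands. I will score epidermis and dermis blind, show each horse's carrier-minus-saline difference alongside the saline-only pairs, and state the conclusion as irritation at 72 hours after a single dose.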